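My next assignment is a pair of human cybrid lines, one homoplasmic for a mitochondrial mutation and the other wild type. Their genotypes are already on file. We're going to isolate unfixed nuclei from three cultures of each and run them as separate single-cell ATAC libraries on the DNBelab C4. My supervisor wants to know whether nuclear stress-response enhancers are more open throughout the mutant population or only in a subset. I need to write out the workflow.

First I should be clear about what the reads have to tell me. If I needed mitochondrial variants and chromatin from each individual cell, I'd have to keep cells whole and think about fixation. On C4, borrowing the 10x formaldehyde step can leave mitochondrial fragments scarce, and I would use cold absolute methanol.

Here, though, the question is entirely about nuclear accessibility. Each library comes from one line of known genotype, so the tube label supplies all the mitochondrial information I need. Ordinary unfixed nuclei are the right input.

This is how I'll run it.

1. I'll harvest the six cultures at similar density, pairing a mutant culture with a wild-type one in every batch so that handling doesn't track genotype.
2. I'll lyse the cells on ice in the standard nuclei buffer, with its usual NP-40, Tween-20 and digitonin, then wash and strain the nuclei.
3. I'll count them with DAPI and take the recommended number into the DNBelab C Series Single-Cell ATAC Library Prep Set.
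4. I'll follow the manual through tagmentation, droplet generation and amplification, giving each culture its own index.
5. After sequencing, I'll align to the human genome, collapse duplicates and drop the mitochondrial reads. A small mitochondrial fraction is just what I want from isolated nuclei.
6. I'll apply our normal filters for fragment count, transcription start site enrichment and doublets, then build a shared peak set.
7. I'll score the stress-response enhancers in each nucleus, accounting for depth. The distributions will show whether the whole mutant population moves or a separate group appears, and I'll treat cultures as the replicates when comparing the lines.

All of this uses our routine reagents. I'll book the C4 and prepare the nuclei in the usual way.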